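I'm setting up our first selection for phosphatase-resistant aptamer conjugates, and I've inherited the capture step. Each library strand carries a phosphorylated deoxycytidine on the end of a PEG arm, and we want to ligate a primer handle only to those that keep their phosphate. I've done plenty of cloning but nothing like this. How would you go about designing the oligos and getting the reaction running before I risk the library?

I'd use splinted T4 DNA ligation, optimized on one model strand, because a lone tethered nucleotide is a difficult substrate.

Assuming a 5′ phosphate, give the handle a 3′ hydroxyl. Design 3′-blocked splints pairing with about 15 handle bases, the dC and 15 constant library bases. Opposite the PEG, leave unpaired thymidines to match its span. For hexaethylene glycol, start with two and compare one and three, shifting upward for longer arms. Avoid adenine runs, which probably stack and hold the junction beyond the arm's reach, whereas thymidines can loop out.

Anneal 3.3 µM model with 1.25 equivalents each of splint and handle, then add 4 µM ligase. Keep ATP at or below 33 µM, since more strands the adenylated intermediate. Incubate at 20°C, running 2-hour, 6-hour and overnight samples on denaturing PAGE. If yields disappoint, try more ligase and 10% PEG 8000.

Before committing the library, confirm that phosphatase-treated model isn't captured and that your PCR works, since PEG linkers stall polymerases.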